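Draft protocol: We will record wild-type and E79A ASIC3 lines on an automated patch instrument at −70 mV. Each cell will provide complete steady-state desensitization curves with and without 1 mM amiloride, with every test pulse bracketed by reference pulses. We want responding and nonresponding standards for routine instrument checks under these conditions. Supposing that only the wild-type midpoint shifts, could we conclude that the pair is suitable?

Comments: Rundown is the obvious worry, but the bracketing pulses allow for it.

A mutation that removes a response may do so through unintended damage. In the RNA export protein Rev, one aimed at self-association also spoils nuclear localization. E79A similarly disturbs gating, so it can't establish extracellular binding. Indeed, the shift probably involves the pore, since it fades at positive voltage while amiloride's other gating effects persist.

That ambiguity matters when assigning a site or extrapolating across voltages. You need only a line that shows no shift at −70 mV, and either defect would supply one, so your conclusion would stand.

1. Run the protocol as drafted.
2. Fit each cell's curves with free slopes and subtract the midpoints.
3. If only wild type shifts, adopt the pair.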